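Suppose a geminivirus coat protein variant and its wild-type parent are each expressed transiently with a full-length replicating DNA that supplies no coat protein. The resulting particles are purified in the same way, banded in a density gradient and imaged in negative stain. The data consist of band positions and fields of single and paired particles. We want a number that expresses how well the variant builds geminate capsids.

Start from what assembly can produce. There are G geminates, each with 110 subunits in two fused shells, and I isometric singles. There are also D doubles, two distinct shells probably linked by shared DNA. Only G requires the geminate interface.

Counting pairs measures (G + D)/N, where N = G + D + I. This exceeds the desired fraction by D/N, and it can stay large even when G is zero. Banding cannot supply the correction, because density mainly depends on the protein-to-DNA ratio, which is similar for both kinds of pair.

The correction must therefore come from shape. Each geminate half lacks a pentamer where it meets the other, producing a straight line across the full width. Separate shells keep two rounded outlines. Assign G only where that line appears, scoring blind against wild-type criteria and listing ambiguous particles separately.

The required quantities follow as G/N and G/(G + D). Compare both with wild type, which also produces doubles. If none of n particles is geminate, solving (1 − p)^n = 0.05 gives a 95% upper limit near 3/n. This assumes correct classification, which remains unvalidated, so check doubtful junctions with class averages.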